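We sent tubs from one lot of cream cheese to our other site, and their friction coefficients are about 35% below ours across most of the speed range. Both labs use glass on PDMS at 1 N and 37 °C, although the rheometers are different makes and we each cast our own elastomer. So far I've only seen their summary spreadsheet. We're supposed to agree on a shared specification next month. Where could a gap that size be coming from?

The PDMS is the likeliest source. Mixing ratio, cure temperature and age change its stiffness, while the mould sets its roughness, and together these can easily shift friction by 35%. Compare recipes, mould finishes, cleaning and reuse, and ask whether they plasma treat. The fix is to have one site cast for both and use fresh pieces for every run.

Next comes the calculation, which is worth checking first because it costs nothing. Ask for their raw torque, normal force, speed and geometry, and recalculate both datasets yourself. A nearly constant ratio between the curves is suspicious. In a three-contact cell at 45°, omitting the angle correction to the load changes the coefficient by a factor of 1.41, leaving one result about 29% below the other. Also confirm that 1 N means the same load per contact, that ball sizes match, and that both sites report sliding speed in the same units. Check the force readings with a known weight.

The third candidate is sample history. Warming or freezing in transit, stirring, and time at 37 °C all affect how much fat and whey are released. Ship with a temperature logger, test on the same day, and agree on sample mass, a five minute covered rest and which sweep to report. Repeated sweeps on one loading may also work the cheese and lower its friction, so ask whether their summary drops the first or pools several. To check, compare the sites sweep by sweep, including the first, averaging each across fresh loadings.

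One exchange should separate these. Have both labs run the same sunflower oil and the same cheese on both sets of PDMS, in triplicate. If the gap follows the elastomer, it is the casting. If it stays with the lab even for oil, look at the instrument, calculation or cleaning. If it stays with the lab only for cheese, look at transport and handling. Post the materials this week so there is time for a repeat.

Hold off on absolute limits until you have those results. Should a steady offset remain, specify friction relative to a shared reference, or agree provisional limits for each site and confirm them over several lots.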